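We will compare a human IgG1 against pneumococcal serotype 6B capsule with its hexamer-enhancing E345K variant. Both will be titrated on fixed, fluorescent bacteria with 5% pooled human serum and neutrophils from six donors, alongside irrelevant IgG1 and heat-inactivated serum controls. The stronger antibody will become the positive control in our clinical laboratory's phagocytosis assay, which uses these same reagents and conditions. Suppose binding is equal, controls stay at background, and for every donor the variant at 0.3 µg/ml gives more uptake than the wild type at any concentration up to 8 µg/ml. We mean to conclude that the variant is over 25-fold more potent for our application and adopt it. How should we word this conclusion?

The claim rests on a comparison of tested concentrations, and the arithmetic holds. Eight divided by 0.3 is about 27, and the wild type has still not matched the variant at that dose. Because the whole titration falls short, a high-dose hook in the wild type cannot explain the gap. The wild type may plateau lower, however, so the figure describes the antibody needed to reach this level of uptake and is not a ratio of EC50 values.

Pooled serum brings more than complement. It can contain antibodies to capsule and cell wall polysaccharide, as well as C-reactive protein, any of which could opsonise pneumococci. Background uptake with irrelevant IgG1 shows that these are not generating the signal alone. Heat inactivation is a blunt control for mechanism, but the choice of reagent does not depend on assigning one. Equal binding also argues against a gross concentration error or a damaged wild-type preparation.

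Fixation and fluorescent labelling may alter the bacterial surface and disable complement evasion, and 5% serum may particularly favour an antibody that recruits C1q efficiently. These would be serious objections to a claim about protection against live organisms. They do not bite here, because the clinical assay uses the same bacteria, serum and conditions. Likewise, any contribution from surface-attached bacteria belongs to the very readout for which the control is being chosen.

Neutrophils bring donor differences in Fc and complement receptors, but the advantage holds within each of six donors. That is persuasive consistency for selecting a positive control, and I see no missing experiment that would plausibly reverse the choice.

Adopt the variant and write: "Under our phagocytosis assay conditions, E345K was over 25-fold more potent than wild-type IgG1, in that 0.3 µg/ml produced greater uptake than wild type at any tested concentration up to 8 µg/ml, in all six donors." Given those results, I am confident in this conclusion for the stated application.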